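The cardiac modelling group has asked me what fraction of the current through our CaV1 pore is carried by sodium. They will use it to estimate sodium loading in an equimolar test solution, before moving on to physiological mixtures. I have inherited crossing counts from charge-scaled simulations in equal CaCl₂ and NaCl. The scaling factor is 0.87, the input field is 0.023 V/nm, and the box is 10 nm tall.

The conversion is easy. With R calcium crossings per sodium crossing, sodium carries 1/(2R + 1) of the current. Everything therefore depends on whether R applies at the voltages their cell experiences.

My effective voltage is the scaling factor times the field times the box height, or 0.87 × 0.023 × 10 = 0.20 V. At that voltage a simulated CaV1 pore can lose nearly all its selectivity, while still favouring calcium by tens to one near 100 mV. An R of 1 would assign sodium a third of the current, whereas an R of 30 would assign it under 2%. I could overstate sodium loading about twentyfold.

I will halve the field and run tens of microseconds across replicates. Sodium crossings will be scarce, so I will carry their counting interval through to the current fraction. The inherited counts will be reported separately.

I will label the result with its voltage and solution. Evidence on the voltage dependence is sparse, so applying it nearer zero is an extrapolation that needs a lower-voltage check.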